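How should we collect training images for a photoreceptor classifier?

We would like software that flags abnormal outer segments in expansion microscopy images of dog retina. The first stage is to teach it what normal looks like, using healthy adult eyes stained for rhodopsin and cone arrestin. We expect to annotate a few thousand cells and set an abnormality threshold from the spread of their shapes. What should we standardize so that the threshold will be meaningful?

Healthy adult dog outer segments look severely damaged and unevenly swollen after expansion if the retina had only 15 minutes in 4% paraformaldehyde, the usual mouse fixation. Train on that material and your software will learn preparation damage as normal. The threshold could then let real abnormalities through, however many cells you annotate.

So standardize fixation first. Immerse the eyecup in 4% paraformaldehyde for 3 hours, move it to 2% for 24 hours, and hold off punching and peeling until that is finished. Rods and cones both keep their shape better, and you still get about fourfold expansion. The order guards against tearing at dissection and failure during gel processing, either of which might explain the damage.

Use unfrozen 5 mm punches, and vet images by the outer segments themselves. Basal body and connecting cilium widths look fine even in damaged preparations.

The benefit isn't established for diseased or young retina, so compare fixation schedules with blind shape scoring before extending the classifier to those eyes. For your healthy adult training set, use long fixation throughout.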